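Cells released from adult mouse proximal small intestine by collagenase/dispase, after EDTA removal of crypts, give spheroids reliably from mouse to mouse when seeded in a two-layer Matrigel sandwich. The usual approach, embedding the digest directly in Matrigel domes, reportedly works for only about one mouse in three, so accepting those failures as normal can waste animals. Spheroids from both formats have very similar transcriptomes and medium requirements.

Use the sandwich by default. Take the 5 cm of intestine starting 0.5 cm after the gastric-duodenal junction, release the crypts with EDTA and digest the tissue that remains. Strain and wash the digest, suspend the pellet in liquid ENR medium (containing EGF, Noggin and R-spondin) and spread it on Matrigel that has already set. Incubate for 1 h at 37°C in 5% CO2, then remove the medium and unattached material. Only then cover the cells with more Matrigel. Once that sets, add ENR with 10 µM Y-27632. This costs an extra hour and a second gel layer.

Follow the whole sequence. Placing gel-suspended cells over an underlay skips both the hour in liquid and the removal of unattached material, and its benefit is unproven. One unproven possibility is that spreading on set gel mimics injury and activates the founder cells. Alternatively, the sandwich may simply clear debris and gather rare founders in one plane.

The sandwich is needed only for initial seeding. A workable routine afterwards is to switch to basal medium without growth factors at 48 h, feed every other day and replate in domes every 4–6 days. Spheroids left in ENR darken and shrink unless replated every two days.

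This reliability applies to the proximal segment of mice aged 8–16 weeks. EDTA-derived organoids and fetal spheroids grow without a sandwich. For other segments, ages, species or gels, the benefit is unproven, so check before committing many animals.

To check, split each digest from four to six mice equally between domes and sandwiches, using the same gel lot and switching both to basal medium at 48 h. Count clear cysts on day 6. Confirm that they persist when replated without growth factors or mesenchymal cells, which can make ordinary organoids cystic. Keep the sandwich if it rescues failed digests or gives clearly more spheroids. Otherwise, use the simpler domes, first reviewing the segment, digestion and cell viability if both formats failed.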